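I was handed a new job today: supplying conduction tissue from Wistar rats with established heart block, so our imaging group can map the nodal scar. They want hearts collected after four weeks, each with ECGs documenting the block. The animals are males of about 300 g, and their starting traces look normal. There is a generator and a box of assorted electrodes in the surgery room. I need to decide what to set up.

My instinct is to reach the node with a needle, but once energized it could grip the muscle, and withdrawing it could cause a fatal bleed. Surface contact can produce enduring block, so I will smooth a 0.8 mm wire and coagulate with its blunt end resting between the fat pad and aorta. I will leave the 2 mm electrode boxed, because that width usually hits the aorta and proves lethal.

Reports from other groups conflict, and this size suits 200 g rats. I should check clearance, survival and sustained block in a few of ours first.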